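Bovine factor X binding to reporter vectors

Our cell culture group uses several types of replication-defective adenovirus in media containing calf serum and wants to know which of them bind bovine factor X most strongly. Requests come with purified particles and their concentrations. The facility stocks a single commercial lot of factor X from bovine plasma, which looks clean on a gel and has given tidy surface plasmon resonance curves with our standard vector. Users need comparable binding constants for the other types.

1. **Incubate thawed factor X with 125 µM GGACK for 30 minutes on ice, whichever vector is being tested.** This step matters most. Plasma preparations can contain active factor Xa below a gel's detection limit. It upsets measurements on only certain adenovirus types, so success with our standard vector does not clear the lot. GGACK irreversibly blocks the protease while sparing the hexon-binding Gla domain.

2. **Dialyze the protein and each vector separately at 4°C.** Use 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. Unreacted inhibitor leaves as the buffers equalize.

3. **Check activity and concentration.** Verify inhibition with a chromogenic Xa substrate. Read absorbance at 280 nm and apply the bovine coefficient, because dialysis can change the volume.

4. **Prepare running buffer.** Supplement fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20 to reduce sticking.

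5. **Make four or more dilutions in it, duplicating one.** Choose the range from a pilot, since KD may lie below 1 nM.

6. **Immobilize about 300–5,000 response units and inject at 50 µL/min.** Favor low loading to limit transport effects. Record one long dissociation to resolve slow release.

7. **Regenerate for two minutes.** Substitute 3 mM EDTA for the running buffer's divalent cations, since binding needs calcium. Allow one minute of re-equilibration.

8. **Subtract references and blanks, then fit a global 1:1 model.** Report KD = koff/kon for acceptable fits only. Label values as bovine, because species differ, and assign differences to hexon only with hexon-specific controls.

The Xa warning comes from bench experience without comparative data, and neither the mechanism nor the magnitude is established. To assess it, run treated and mock-treated protein over separate, unused surfaces of every vector, as any proteolytic damage would be permanent.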